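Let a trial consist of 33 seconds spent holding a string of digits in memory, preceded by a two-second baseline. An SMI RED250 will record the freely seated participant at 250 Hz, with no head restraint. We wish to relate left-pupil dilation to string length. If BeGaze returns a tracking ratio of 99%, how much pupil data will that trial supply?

The trial should yield N = 33 × 250 = 8,250 samples. Split the left eye's share into V valid samples, B blink-labeled samples and L otherwise missing ones. Then coverage is

V/N = 1 − L/N − B/N.

A score that forgives blinks omits the last term, so it approximates coverage only when B is small. BeGaze's ratio forgives blinks, and in head-free RED250 recordings many passing trials contain long gaps labeled that way. About a third of one eye's signal can be missing at a near-perfect ratio. Thus 99% cannot tell us V.

Obtain V by counting raw, positive-diameter, non-blink samples in every trial and baseline, and find each longest blink. Measured time is V/250 seconds.

If B reflects ordinary blinking, screen normally. Otherwise, one workable choice among several is an 80% ratio screen, no trial blink over 5,000 ms, and baselines with V ≥ 200 and no blink over 500 ms. Because B sums all blinks, inspect V/N too. Remove zeros, blinks and 100 ms flanking each blink, then report the remaining seconds and exclusions per rule.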